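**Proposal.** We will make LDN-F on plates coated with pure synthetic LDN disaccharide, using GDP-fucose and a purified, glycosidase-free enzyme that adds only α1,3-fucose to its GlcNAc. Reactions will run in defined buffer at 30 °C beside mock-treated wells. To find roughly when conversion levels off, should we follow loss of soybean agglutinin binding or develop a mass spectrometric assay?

**Review.** Assigning a whole signal change to one product overstates it if anything else contributes. In yeast nuclei, for example, unexplained protein clumps add to a stain meant to report DNA trimming. Similarly, in plants expressing hybrid FucT9a, lectin loss exaggerates LDN-F because many antennae lack the GalNAc that the lectin recognises.

That requires chains that either never receive GalNAc or later lose it. All of yours start with it, and nothing in the reaction can remove it. Loss relative to the mock wells therefore reflects LDN-F formation. Use the lectin, and take the incubation time from where the curve flattens.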